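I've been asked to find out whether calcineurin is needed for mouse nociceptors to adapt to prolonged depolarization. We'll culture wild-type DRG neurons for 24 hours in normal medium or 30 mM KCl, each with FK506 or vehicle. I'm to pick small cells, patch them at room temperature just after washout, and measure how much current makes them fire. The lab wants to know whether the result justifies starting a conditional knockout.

I can't test whether a drug blocks adaptation unless I can see adaptation in vehicle. My habit is to step up to the first spike, but in these neurons KCl mostly leaves that threshold without a clear change. All four groups could look alike whatever calcineurin does. What KCl does change is the ramp current needed to fire, which rises, and the spike count under strong steps, which drops.

So every cell gets 1 s ramps and 1 s steps from −60 mV, in 10 pA increments up to 1 nA. I'll count spikes at one, two, three and four times step rheobase.

Above all, I must keep cells that fire to steps but never to ramps. That may be half the KCl-vehicle group, and discarding them would shrink the effect I'm trying to block. I'll report their fraction, assign them 1 nA, and repeat the comparison with responders only, since that ceiling influences the effect size.

I'll recommend the knockout if the KCl effect is clear in vehicle and the drug-by-KCl interaction shows that FK506 reduces it.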